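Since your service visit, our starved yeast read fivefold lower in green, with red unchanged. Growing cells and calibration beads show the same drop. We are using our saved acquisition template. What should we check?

Check the green filter and the settings your template actually loads first. Since beads dropped too, the change is in the instrument or its configuration, and your yeast are very unlikely to be responsible.

My first suspect is a bandpass filter or dichroic that was swapped or not fully reseated during the visit. Compare the labels and positions with your documented layout (typically 530/30 or similar for GFP), and reseat them if they are user accessible. Next, compare the metadata in FCS files from before and after the service, looking at green voltage or gain, detector assignment, area versus height, and compensation. A saved template can load different values after a new baseline or software update. Restore anything that changed and rerun the same bead lot, uncompensated.

If green is still low, compare the other channels with an old bead file. If side scatter and other 488-excited colors have also dropped, suspect low blue laser power or misalignment, with broader bead peaks favoring misalignment. Red excited by a separate laser would be spared, whereas unchanged red excited at 488 largely clears that laser. If green alone is down despite correct filters and settings, suspect its detector or connection. If area has dropped but height has not, check area scaling, and if you trigger on another laser, check the blue laser delay. The automated QC routine resets these on many instruments, but avoid defining a new baseline, which could hide the fault.

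If that doesn't restore the signal, send us both bead files and the QC reports so we can arrange a return visit, and leave laser alignment to us. Avoid simply raising the voltage, because that won't recover the sensitivity lost with the light, and dim starved cells will suffer most.

Meanwhile, use another analyzer for important samples. Data collected since the visit may still support comparisons within a run if the cells sit well above an untagged control.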